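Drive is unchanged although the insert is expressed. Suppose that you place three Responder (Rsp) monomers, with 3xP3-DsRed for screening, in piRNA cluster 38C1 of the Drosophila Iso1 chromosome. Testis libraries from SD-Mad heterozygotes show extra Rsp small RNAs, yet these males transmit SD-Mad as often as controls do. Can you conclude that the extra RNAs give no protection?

No. In this construct at this site, the DsRed cassette masks the phenotype even though the small RNAs are overexpressed. Without the cassette, the same insertion weakens SD-Mad drive at less than twofold overexpression. The mechanism of masking is unsettled.

To fix it, excise the marker with Cre, rebuilding the allele with flanking loxP sites if necessary. Confirm by PCR that DsRed is gone and Rsp remains. Then score drive in two or three independent excision lines, the marked line and a Cre-exposed parental chromosome, all in one background, to catch changes introduced by the crosses. Add a marker-free empty insertion, because the Rsp insertion lowers the cluster's own output by about a fifth.

A Kipferl knockout is no shortcut. It weakens drive but also affects other repeats, and it gives no consistent rise in testis Rsp piRNAs. Accept it as support only after replicated sequencing shows that rise in testes of your genotype.

Set the marked result aside and base your conclusion on the excised lines.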